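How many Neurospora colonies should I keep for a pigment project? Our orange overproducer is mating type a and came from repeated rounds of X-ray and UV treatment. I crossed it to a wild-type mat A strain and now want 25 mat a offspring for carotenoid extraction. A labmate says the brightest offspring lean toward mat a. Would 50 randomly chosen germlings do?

Don't count on it. Heavy mutagenesis can leave rearrangements and harmful mutations that kill some spores, so survivors need not split 1:1, however randomly you pick. A lean among bright colonies does not give the overall frequency either, because mat a could be enriched there and still be scarce.

Type 50–100 viable offspring regardless of color, and call the mat a fraction p. You need 25/p isolates on average. For about 95% assurance, choose the smallest n with np − 1.645√(np(1−p)) ≥ 24.5, then divide by the fraction of germlings you successfully establish.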